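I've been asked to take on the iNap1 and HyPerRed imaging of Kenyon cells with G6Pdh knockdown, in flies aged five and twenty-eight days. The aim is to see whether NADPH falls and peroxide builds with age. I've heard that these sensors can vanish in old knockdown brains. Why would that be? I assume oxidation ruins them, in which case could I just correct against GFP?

I'm assuming too much. Both sensors seem to go dark in old knockdown neurons while controls fade less, but that is anecdotal and the cause is unsettled. Redox imbalance might disable them, or ailing neurons might contain less transgenic protein, GFP included. Neither would let a ratio recover a missing signal.

I'll save siblings for 4-hydroxynonenal staining, and check that each genotype, at both ages, outshines sensorless brains and responds to oxidation and reversal. If all do, day twenty-eight stays. Otherwise I'll record the failures as unmeasurable and image younger flies.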